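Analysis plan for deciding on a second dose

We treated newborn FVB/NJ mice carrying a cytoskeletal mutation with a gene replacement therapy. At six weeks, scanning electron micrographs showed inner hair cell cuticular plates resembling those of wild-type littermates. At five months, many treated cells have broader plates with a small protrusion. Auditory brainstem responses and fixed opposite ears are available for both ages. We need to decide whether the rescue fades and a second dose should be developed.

The decision will rest on a comparison with five-month-old wild types. Normal FVB/NJ plates can expand and develop a knob by about four months, so even a lasting rescue could look like relapse beside six-week images. Evidence for this comes from one colony, and we will confirm it in ours.

1. We will image five-month-old wild types and untreated mutants at the cochlear positions and angle used for treated mice. Wild types will define the normal range of apical area and knob frequency.

2. We will examine radial sections from all three groups by transmission electron microscopy, because their surfaces may look similar. An evenly dense plate will count as preserved even if it overhangs a neighbor. Gaps or displacement to the cell edge will count as disease.

3. We will calculate affected cells divided by examined cells separately for plates and bundles, then plot each against response amplitude loss at the corresponding frequency. Good hearing alone will not establish normal plates.

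We will pursue redosing only if treated mice show structural or functional deterioration beyond that of wild types of the same age.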